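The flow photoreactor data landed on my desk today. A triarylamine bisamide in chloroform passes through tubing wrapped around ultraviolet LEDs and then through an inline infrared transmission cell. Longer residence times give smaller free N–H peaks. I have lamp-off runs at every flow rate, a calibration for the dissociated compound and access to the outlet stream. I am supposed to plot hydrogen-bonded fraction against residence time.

Pumping the solution does not change its photochemistry. An illuminated triarylamine in chloroform can form radical cations, each able to alter several molecules' spectra, apparently through mixed-valence association. My detector would register that as free N–H loss even without new bonds.

I will still calculate α = 1 − A/(cℓε), with A the free band area, c the total feed concentration, ℓ the cell path and ε the neutral monomer's integrated molar absorptivity. Lamp-off points at matching temperatures are estimates. The lamp-on curve gets labelled "upper bound", as does the gap between them.

I will sample the outlet promptly for 820 nm absorption and EPR against TEMPO. Radical percentages go beside the curve, since subtracting them would miss the neutral partners. If those signals, the 1566 cm⁻¹ band and N–H loss rise together, oxidation may explain the trend. This also tests assignments that may not transfer to my bisamide.

Broad absorption near 3200 cm⁻¹ will not count as bonding. I need growth at 3290 and 1655 cm⁻¹ beyond lamp-off levels, plus supporting scattering, before claiming assembly.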